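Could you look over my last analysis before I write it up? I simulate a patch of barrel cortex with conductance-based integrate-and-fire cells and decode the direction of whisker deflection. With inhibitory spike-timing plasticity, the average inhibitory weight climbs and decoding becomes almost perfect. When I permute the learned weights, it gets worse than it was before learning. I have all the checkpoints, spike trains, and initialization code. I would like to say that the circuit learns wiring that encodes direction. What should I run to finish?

First build a random network that has never learned anything but has your final ratio of inhibition to excitation. It may recover nearly all the improvement, because stronger inhibition alone can keep activity easy to decode. Your permutation cannot settle this. It can hand weak inhibition to strongly driven cells, and falling below the untrained score suggests that it harmed the circuit.

Here is the plan.

1. At the first and last checkpoints, multiply mean peak conductance, including weights, by decay time and by the absolute difference between resting and reversal potentials. Divide the inhibitory product by the excitatory product to get g.

2. Rerun your initialization code and scale inhibition by final g over initial g. Leave the whisker inputs alone and disable learning. Avoid sampling the learned weights, which amounts to another permutation. If excitation also moved substantially, consider matching each connection type's mean.

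3. During deflections, compare this control with the trained model on firing rate, interval variability, pairwise correlation, and variance captured by the top principal components. Asynchronous irregular activity roughly means rates under 20 Hz, coefficients of variation of 0.8–1.5, and mean correlations under 0.05. If the regimes differ, tune g by these statistics without consulting accuracy.

4. Run those diagnostics on your permuted model too, permuting within connection types.

5. With weights frozen, train separate decoders for the initial, trained, matched, and permuted models. From held-out scores, compute (trained − matched) / (trained − initial), with an interval over seeds. This is the fraction of the gain that balance does not account for.

If it is close to zero, write that plasticity found a useful operating regime. If the trained model stays ahead despite similar dynamics, you have support for learned wiring. Evidence for near-complete recovery is narrow, and your task is almost saturated, so also try more closely spaced deflection angles.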